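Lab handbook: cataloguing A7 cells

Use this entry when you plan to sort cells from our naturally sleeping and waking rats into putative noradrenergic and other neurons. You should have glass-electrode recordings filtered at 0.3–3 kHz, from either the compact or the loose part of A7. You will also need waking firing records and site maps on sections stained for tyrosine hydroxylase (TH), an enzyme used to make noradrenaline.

Throughout rat A7, putative noradrenergic spikes have a trough that is unusually late for their first phase. Their widths overlap ordinary ones and most have no notch, so neither feature sorts them well.

1. Average identically filtered spikes for each cell, peak upward, so that shapes are comparable.
2. Measure from onset to the post-peak baseline crossing (D2) and to the following trough (D3). Take D3/D2, which cancels overall duration.
3. Verify that ordinary spikes give about 1.5. If not, inspect landmarks and filtering, since both affect the ratio.
4. Plot D3 and D3/D2, marking regular, roughly 1 Hz waking cells among TH-positive neurons as a waveform-independent reference. Prefer the ratio if it separates them better, D3 if equal, and histology with firing if neither works.
5. Flag ratios above about 1.7. This is only a working figure, so try cutting at your histogram's gap, blind to outcomes. Without a gap, make no split.
6. Because some other neurons pass, catalogue flagged cells as putative noradrenergic only if they lie among TH-positive neurons. Record slow, regular firing as support, and accept them with or without a notch.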